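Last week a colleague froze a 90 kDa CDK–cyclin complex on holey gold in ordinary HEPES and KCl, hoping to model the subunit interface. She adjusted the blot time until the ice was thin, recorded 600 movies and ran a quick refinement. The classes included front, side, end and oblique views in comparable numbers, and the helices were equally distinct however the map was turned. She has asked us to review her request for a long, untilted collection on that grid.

Freezing in plain buffer and tuning only the ice can fail when a small complex presents one face to the air–water interface, because missing views smear the map. Such samples are candidates for a lysine-rich peptide additive. Her varied classes and evenly resolved helices show that this has not happened here. Adding peptide would bring needless ambiguity to the density, and tilting would increase the effective ice thickness. Approve the request as written. She should collect generously on the same grid at 300 kV, with live refinement running as usual.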